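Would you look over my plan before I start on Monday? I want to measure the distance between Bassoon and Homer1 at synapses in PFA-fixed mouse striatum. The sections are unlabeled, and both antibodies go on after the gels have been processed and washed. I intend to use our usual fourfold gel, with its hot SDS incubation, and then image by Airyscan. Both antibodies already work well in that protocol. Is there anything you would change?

Keep your protocol, including the hot SDS. That step is risky when you quantify a dye already bound to a protein, such as a HaloTag ligand, because released protein takes its dye along. At twofold, such samples can be expanded unsoftened in a low-acrylate gel, although results vary by lab and need a trial section. Your tissue contains no dye to lose, since staining comes afterward, and fourfold expansion needs softening to be even. Denature, wash, stain and expand as usual, check the first gel for distortion, and divide distances by the measured expansion factor.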